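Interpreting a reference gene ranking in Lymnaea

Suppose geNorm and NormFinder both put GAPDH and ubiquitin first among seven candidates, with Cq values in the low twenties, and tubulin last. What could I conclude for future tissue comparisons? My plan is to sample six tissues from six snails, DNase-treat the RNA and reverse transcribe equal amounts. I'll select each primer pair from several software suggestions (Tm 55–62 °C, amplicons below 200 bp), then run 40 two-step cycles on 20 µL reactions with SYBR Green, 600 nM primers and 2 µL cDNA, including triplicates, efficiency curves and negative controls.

Let's ask what these rankings rely on. They were developed on human samples, but need only quantitative amplification and candidates that don't all vary together. Neither requirement is peculiar to mammals. Could co-regulation flatter our winning pair? GAPDH and ubiquitin serve different processes, and NormFinder is less easily swayed by a correlated pair than geNorm, so that seems unlikely.

Next, SYBR Green reports any double-stranded DNA, so could we be ranking primer dimers? To distort a Cq in the low twenties, they would have to amplify nearly as early as the target. Dimers usually appear ten or more cycles later, roughly a thousandfold less signal, and our negative controls and dilution curves would expose early ones. A melt curve and product check would cover off-target amplification from the cDNA.

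With those controls behaving and acceptable stability values, we can take GAPDH and ubiquitin as the best of these seven and normalise to their geometric mean across these six tissues. Tubulin is the least suitable, plausibly because neural and ciliated tissues need more of it. We would recheck the pair for new tissues, ages or treatments.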